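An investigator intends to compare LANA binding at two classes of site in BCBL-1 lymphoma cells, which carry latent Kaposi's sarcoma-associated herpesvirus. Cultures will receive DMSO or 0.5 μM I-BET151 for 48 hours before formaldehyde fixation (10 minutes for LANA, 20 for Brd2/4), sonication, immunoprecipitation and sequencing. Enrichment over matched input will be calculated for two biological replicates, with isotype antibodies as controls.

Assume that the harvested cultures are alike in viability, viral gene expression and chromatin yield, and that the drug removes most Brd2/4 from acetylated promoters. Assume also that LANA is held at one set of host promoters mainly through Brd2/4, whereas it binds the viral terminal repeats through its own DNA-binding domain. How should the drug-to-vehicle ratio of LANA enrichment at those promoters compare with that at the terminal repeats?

Your comparison needs the drug and vehicle cultures to differ mainly in Brd2/4 occupancy. One possible extra difference is lytic reactivation, which could alter LANA binding and add newly replicated viral DNA to the input, lowering apparent enrichment at the repeats. But enough reactivation to do that would raise lytic transcripts conspicuously, and your cultures are alike in viral gene expression. Matched inputs also account for modest differences in episome number.

I would also check whether the technical biases really cancel. The terminal repeats are GC-rich and present in many copies, but they are the same sequences in both conditions, so their amplification and mapping biases largely drop out of the drug-to-vehicle ratio. The fixation times differ between antibodies, while both LANA samples receive ten minutes.

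Library scaling cancels less completely. If LANA is lost from many promoters, the repeats can take a larger share of the reads without gaining any protein. That factor multiplies both classes of site equally, however, so it could move the repeat ratio somewhat above one without changing the comparison between them. You would need a spike-in only to claim an absolute change.

You should see a clearly lower drug-to-vehicle ratio at the Brd2/4-dependent promoters than at the terminal repeats. The promoter ratio should fall well below one because LANA loses its main tether, while the repeat ratio should stay near one, or slightly above, because direct DNA binding persists.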